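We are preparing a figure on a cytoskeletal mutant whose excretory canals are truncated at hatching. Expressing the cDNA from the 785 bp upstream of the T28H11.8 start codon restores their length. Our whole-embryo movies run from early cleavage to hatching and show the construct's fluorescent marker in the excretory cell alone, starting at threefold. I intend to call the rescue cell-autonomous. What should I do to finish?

Go ahead with that wording. Rescue at hatching leaves the site of action uncertain when the driver is also active in other embryonic tissues, as pgp-12 and glt-3 reporters are. You used T28H11.8, and your movies verify its pattern across the relevant period, so another driver is unnecessary.

Measure canal length relative to body length in wild-type, mutant and rescued hatchlings, blind to genotype. Present those measurements with frames from the movies. State that expression was detected only in the excretory cell and was sufficient to restore outgrowth.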